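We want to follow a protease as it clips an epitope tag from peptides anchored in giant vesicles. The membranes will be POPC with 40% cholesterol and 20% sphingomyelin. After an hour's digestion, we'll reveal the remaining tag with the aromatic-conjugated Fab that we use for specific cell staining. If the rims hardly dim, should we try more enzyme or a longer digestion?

Both options assume that the probe has nowhere to sit once its target is gone. But the supporting surface remains, and a multitude of slight attractions can hold enough probe to conceal a real change. People who pulse RNA into vesicles held on beads meet this when RNA adsorbed to the beads makes treated and untreated samples look the same. In your case, Fab on the lipid would keep digested vesicles bright, and you might discard a working protease.

Aromatic-conjugated Fabs can stain bare vesicles that have no epitope, particularly with cholesterol present. Their good behaviour on cells is probably owed to the glycocalyx, which your vesicles lack. So first stain vesicles made without peptide. If they glow, include DSPE-PEG2000, testing 0 to 5 mol% for the smallest amount that gives the unmodified Fab's background. Expect about 3 mol%. Confirm that undigested, tagged vesicles still stain, then repeat your original digestion on the coated vesicles before changing dose or time.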